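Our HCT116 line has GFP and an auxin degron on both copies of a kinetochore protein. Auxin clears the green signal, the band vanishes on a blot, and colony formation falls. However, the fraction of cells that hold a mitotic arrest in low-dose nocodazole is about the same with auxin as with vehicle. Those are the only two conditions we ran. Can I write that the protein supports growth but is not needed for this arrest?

Run the untagged parent beside your line in that same nocodazole assay, with and without auxin, in at least three biological replicates. A GFP-degron fusion can be partly defective before induction. If the arrest needs nearly full activity, both of your conditions may already be impaired. Colony formation may need less activity, so its response doesn't validate this assay, and the blot only shows that the protein goes away.

With P for untreated parent, V for tagged cells on vehicle and I for tagged cells on auxin, calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Auxin should leave the parent unchanged.

If V matches P, keep the line and report your result. If V is well below P and I resembles V, rebuild with only a linker, minimal degron and HA, the better default for this kind of comparison. Enrich by sorting on transient fluorescent Cas9, genotype clones, and blot for HA. Size is a likely but unproven culprit, so test the new line against the parent too.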